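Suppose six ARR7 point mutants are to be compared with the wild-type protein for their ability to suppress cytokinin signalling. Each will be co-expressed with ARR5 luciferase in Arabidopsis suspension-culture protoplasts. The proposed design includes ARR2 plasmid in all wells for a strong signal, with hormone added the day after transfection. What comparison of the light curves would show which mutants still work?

Every well contains ARR2, which prevents even wild-type ARR7 from blocking induction. Let induction be D = treated area − mock area. Function appears as D(empty vector) − D(ARR7), so the control must respond and wild-type ARR7 must suppress it. Waiting overnight shrinks the control's D and raises background, through luciferase carry-over, I suspect. ARR2 enlarges D roughly sevenfold or more but hides the suppression. Both requirements are therefore met by an early start without ARR2. Read from six hours, run both conditions, and rank the mutants from the wells lacking ARR2, comparing curves and total areas as well as the small D.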